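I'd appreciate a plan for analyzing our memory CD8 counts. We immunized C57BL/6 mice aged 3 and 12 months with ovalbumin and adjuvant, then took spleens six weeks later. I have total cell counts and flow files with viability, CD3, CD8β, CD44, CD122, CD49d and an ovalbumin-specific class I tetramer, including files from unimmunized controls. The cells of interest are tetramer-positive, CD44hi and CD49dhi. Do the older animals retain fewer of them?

Your existing panel can answer this. Age comparisons run into trouble when virtual memory cells are counted as CD44hi CD122hi CD49dlo, because that gate also contains Ly49+ regulatory CD8 cells, whose abundance peaks in middle age. Such counts need splitting by Ly49. Your cells are tetramer-positive and CD49dhi, which identifies antigen-experienced memory outside that gate, so the standard analysis is appropriate.

Start with live, single CD3+ CD8β+ lymphocytes and select the CD44hi, tetramer-positive, CD49dhi events. Use the unimmunized controls to set the tetramer boundary. For each mouse, multiply the gated fraction of live cells by the total viable splenocyte count. Compare ages with the mouse as the replicate, and show frequency among CD8 cells alongside the absolute numbers, since other subsets can change the denominator.

Laboratories have not all found the same behavior for the regulatory population, so check your own plots to see that the tetramer-positive cells sit clear of the CD49dlo region at both ages. You do not need to restain or apply a correction.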